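When you map a protein's activity, a large internal deletion, such as one of about 50 residues, can abolish an activity that resides in an intact neighboring segment. The mutant can still be expressed and active in another respect. Crediting the deleted domain and its best-known partner can therefore implicate both wrongly.

One untested explanation is that the deletion distorts the neighboring segment. Another is that the protein fails to reach its compartment, such as the nucleus. Whatever the cause, map the activity as follows.

1. Tile the large deletion and both flanks with deletions of 10 to 25 residues, leaving no gaps. Compare each with wild type and empty vector.

2. Truncate from both ends, and test whether a fragment lacking the suspected region works alone. Fragments can be weaker, lose your antibody's epitope or act in normally unresponsive cells, so tag them and confirm their specificity.

3. When a small deletion abolishes activity, especially between domains, test same-length scrambled or unrelated replacements, because merely shortening a linker can abolish activity. If activity survives, the segment probably supplies spacing. If replacements fail despite normal expression and localization, its sequence probably matters. Test each activity separately, since one may need only spacing while another needs the sequence.

For any assignment based on a large deletion, read the results together. If a fragment lacking the region works with the original specificity, the region is not essential. If only a flanking tile loses activity and that fragment contains the flank, reassign the activity there. Neither result explains why the large deletion failed. If no such fragment works, the question stays open, because fragments can fail for other reasons. Seek support from tiles inside the region, followed by replacements.

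This misleading loss is established for one activity of the adenoviral E1A protein, in reporter assays in one cell line, although larger truncations can preserve that activity. Do not assume other proteins are safe. Within a compact fold, even small deletions may destroy structure, so prefer surface substitutions.

Crediting the deleted domain is right when it works alone with the original specificity, or when point substitutions inside it reproduce the loss with normal folding, expression and localization. If a large deletion preserves activity, call the region dispensable in that assay. If your only evidence is that it abolishes activity, report the mutant as inactive, and complete the three steps before naming a region or partner.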